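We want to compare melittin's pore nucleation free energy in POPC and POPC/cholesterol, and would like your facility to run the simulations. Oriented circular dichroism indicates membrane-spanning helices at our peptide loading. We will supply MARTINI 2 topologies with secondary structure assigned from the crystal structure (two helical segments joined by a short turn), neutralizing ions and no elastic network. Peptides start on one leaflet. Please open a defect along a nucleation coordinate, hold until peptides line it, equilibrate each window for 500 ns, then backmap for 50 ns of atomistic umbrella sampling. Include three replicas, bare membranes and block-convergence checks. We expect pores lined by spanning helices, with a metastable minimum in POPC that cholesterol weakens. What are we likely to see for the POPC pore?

The proposed free energy profile measures the cost of forming a polar defect through the bilayer, given the peptide conformations that are sampled. It does not register whether the peptides span the membrane. A defect lined by folded peptides could reach the same coordinate value as the intended pore.

Starting on one leaflet could leave peptides stranded on the surface, but holding the defect open until they line it addresses recruitment. Bare membranes account for the lipid contribution, and replicas and block checks can expose drift. None of these would reveal a structural bias shared by every run.

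The topology could introduce such a bias. MARTINI 2 fixes secondary structure through its bonded terms and has no directional backbone hydrogen bonds. The two segments will stay helical, but the assigned turn is a much more flexible connection, and no elastic network holds the angle between them. The crystal's modest kink is therefore not preserved merely by using its assignment.

That freedom matters at a pore rim. Melittin's 26 residues give a nearly straight helix about 4 nm long, enough to cross POPC, whereas either arm alone reaches only about halfway. Folding at the hinge lets both charged ends remain near the starting leaflet's headgroups, and the model's strong protein self-attraction should further favor packing the arms together. I would expect many U-shaped peptides at the pore mouth, which would satisfy a loose definition of lining while stabilizing the channel poorly.

Backmapping is unlikely to repair this. Straightening a peptide and carrying a terminus across a crowded pore will probably take far longer than 50 ns, so the atomistic windows could appear converged while retaining the inherited shapes, though laboratories report mixed results on this kind of trapping. The dichroism indicates spanning helices in the real sample, but places no constraint on the simulation.

As submitted, the likely POPC result is a largely lipid-lined pore with bent, non-spanning peptides and a shallow or absent metastable minimum, leaving little for cholesterol to weaken. I recommend restraining the hinge near its open crystal geometry during the coarse-grained stage in both membranes, then releasing it after backmapping. Full production should follow only once a POPC pilot shows, from hinge angles and terminal depths, that the peptides span the pore.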